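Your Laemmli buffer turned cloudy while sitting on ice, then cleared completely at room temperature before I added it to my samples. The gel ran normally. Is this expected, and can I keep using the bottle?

Yes, that's expected, and you can keep using the bottle. SDS comes out of solution in the cold and redissolves unharmed on warming. Yours cleared completely before use, so your samples got the right concentration.

- Keep the working buffer at room temperature. If it clouds again, warm it at 37 °C for a few minutes and mix before pipetting.
- Store it without reducing agent if possible, adding DTT or 2-mercaptoethanol on the day. If that's already included, freeze small aliquots at −20 °C.
- Samples in Laemmli can also cloud on ice, so let them warm and clear before loading.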